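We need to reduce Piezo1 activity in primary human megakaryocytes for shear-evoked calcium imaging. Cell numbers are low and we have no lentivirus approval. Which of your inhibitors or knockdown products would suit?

I'm not a supplier, but I'd start with GsMTx-4 and confirm the key result with PIEZO1 siRNA. Neither needs a virus, and the peptide suits scarce cells because there are no transfection losses. Tocris and Alomone Labs both sell it.

Preincubate at 2.5 to 5 µM for 10 to 15 minutes and keep it in the perfusate, since the block is reversible. Store single-use aliquots in low-binding tubes. It also inhibits channels such as TRPC1 and TRPC6, so it cannot establish Piezo1 alone. Ruthenium red and gadolinium are cheaper but less selective, and Dooku1 antagonises Yoda1 without being a dependable blocker of mechanical activation.

For knockdown, assuming you culture from CD34-positive cells, nucleofect a pool such as Dharmacon ON-TARGETplus around days 7 to 9, before the cells become large and fragile. Small-format 20 µL strips take roughly 100,000 cells. Start near 300 nM alongside a non-targeting control, and image 48 to 72 hours later. If electroporation costs too many cells, or yours are already mature, try self-delivering Accell siRNA at 1 µM in low-serum medium, though knockdown varies.

If that proves too weak, electroporate Cas9 protein with two or three synthetic guides into the progenitors, then expand and differentiate them. This usually gives a more complete loss, but check CD41, CD42b and cell size, as losing Piezo1 early may alter maturation. Whichever route you take, confirm it by qPCR or sequencing and by a reduced calcium response to about 10 µM Yoda1.

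To stretch your cells, seed them in small fibrinogen-coated channels and analyse them individually. A ratiometric dye such as Fura-2 helps because flow shifts the focus. Finish each run with ADP or thrombin to show that the cells can still respond, and include a run without external calcium to confirm that the shear signal depends on influx.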